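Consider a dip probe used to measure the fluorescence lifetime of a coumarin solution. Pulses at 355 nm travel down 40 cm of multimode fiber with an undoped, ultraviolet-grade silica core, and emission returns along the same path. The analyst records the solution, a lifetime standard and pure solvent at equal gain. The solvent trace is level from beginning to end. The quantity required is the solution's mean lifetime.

The ordinary centroid calculation applies. When a shared fiber has a germanium-doped core, ultraviolet light launched into its cladding excites an early burst near the entrance, calling for extra length and a time gate. This core is undoped, and the solvent trace confirms that there is no burst to exclude.

Subtract the baseline from each signal I(t), and compute ΣtI(t)/ΣI(t) over the entire pulse, including five to seven lifetimes of decay. Subtract the standard's centroid from the solution's, then add the standard's known lifetime. The short probe can be used as built.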